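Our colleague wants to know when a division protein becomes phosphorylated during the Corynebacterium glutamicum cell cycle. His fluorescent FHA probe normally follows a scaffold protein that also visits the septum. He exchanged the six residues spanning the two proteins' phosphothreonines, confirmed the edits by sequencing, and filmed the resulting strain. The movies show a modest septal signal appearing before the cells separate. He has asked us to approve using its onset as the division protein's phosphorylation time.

The timing cannot be assigned yet, because the signal may still come from the scaffold. An FHA domain can be held by contacts beyond the exchanged residues, or follow whichever protein offers the most accessible phosphothreonine. A weakened interaction with the old target could produce these very movies. We recommend the following work.

1. In the edited strain, change each protein's phosphorylated threonine to alanine separately. If the signal requires the scaffold's site and survives loss of the other, the movies are timing the wrong protein. Check cell shape in the filming medium, since division defects can vary with medium.

2. Confirm that both chimeras are phosphorylated. Sequencing cannot show that the kinase still accepts them.

3. Image several FHA domains with different peptide preferences in cells with unedited substrates. If all depend on the scaffold, suspect that its abundance, exposure or slow dephosphorylation gives it the advantage.

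4. Model the probe against each entire phosphorylated protein. Compare the interfaces and predicted aligned errors, since a protein that never recruits can still dock confidently. Look for contacts peculiar to the scaffold, including those away from the probe's usual binding loops.

5. Change about two residues of a candidate contact in the scaffold, then in the probe, then in both. A non-recruiting FHA homolog can supply the probe's replacement residues. Reduced signal from each side, with a further drop in combination, would support a contact that the exchange left behind. Verify unchanged phosphorylation and probe abundance, and look for bright aggregates, which can imitate lost binding.

6. In a strain lacking the scaffold's site, try transferring that surface together with the motif, or screen other domains. Neither route is established, and removing the old site may just leave diffuse fluorescence.

He should measure onset only from a signal that requires both the kinase and the division protein's threonine. Because he wants normal cell cycle timing, he must also repeat that check with the scaffold's site restored.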